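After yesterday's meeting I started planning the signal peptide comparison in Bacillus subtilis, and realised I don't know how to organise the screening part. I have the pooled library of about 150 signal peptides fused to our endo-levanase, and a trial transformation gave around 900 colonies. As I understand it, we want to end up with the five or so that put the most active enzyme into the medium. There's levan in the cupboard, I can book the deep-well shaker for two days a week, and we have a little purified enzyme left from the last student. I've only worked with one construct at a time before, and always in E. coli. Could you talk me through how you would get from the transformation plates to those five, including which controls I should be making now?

I'd grow individual colonies in deep-well plates, assay their supernatants for reducing sugar released from levan, then retest and sequence the best. Picking about 450 colonies samples roughly 95% of an evenly represented library, so your transformation is big enough.

Make these controls now:

- Put empty vector into the same host, since B. subtilis has its own levan-degrading enzymes.
- Make a construct without a signal peptide to show activity released by lysis.
- Choose a reference, such as an AprE signal peptide fusion or any reliably active clone, for comparing plates.
- Aliquot the purified enzyme for standards, and check that it works in spent medium.

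Then allow about five weeks:

1. Pilot one plate of controls and random clones. Compare harvests at 24 and 40 hours, and find a dilution that keeps the best clones in the assay's linear range.
2. Pick 84 colonies into each of six starter plates, leaving 12 wells for triplicate control strains and medium blanks. Grow overnight before your shaker slot and freeze glycerol copies.
3. Inoculate 10 µL into 600 µL of LB with antibiotic, inducing if needed. Grow under breathable seals at 30°C and about 300 rpm, or 900 rpm on a 3 mm orbit. Avoid glucose, which reacts with DNS, and sucrose, which induces levansucrase.
4. Record OD600 and spin. Incubate 20 µL of diluted supernatant with 80 µL of 1% levan at pH 6 and 37°C for 20 minutes. Add 100 µL of DNS, heat sealed at 95°C for five minutes and read at 540 nm against fructose standards and time-zero blanks.
5. Streak out the top 30, retest in triplicate and sequence, expecting some repeats.
6. Retransform the best eight to ten distinct constructs and choose your five in flasks, checking supernatants by SDS-PAGE.

Rank by activity per mL, since total output is your goal. Pick or freeze your transformants soon, because Bacillus survives refrigeration less well than E. coli.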